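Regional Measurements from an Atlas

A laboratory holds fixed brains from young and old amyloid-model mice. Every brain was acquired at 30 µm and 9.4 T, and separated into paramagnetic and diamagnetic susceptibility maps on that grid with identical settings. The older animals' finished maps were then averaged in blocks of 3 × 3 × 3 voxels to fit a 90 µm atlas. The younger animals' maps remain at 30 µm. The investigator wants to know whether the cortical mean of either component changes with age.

When maps have different voxel sizes, first establish the resolution at which the components were calculated. In fixed amyloid-bearing cortex, running DECOMPOSE-QSM on coarser data can increase mean paramagnetic susceptibility (PCS) while reducing diamagnetic magnitude (|DCS|), which imitates iron accumulation. That bias enters when coarsely sampled signals are reconstructed and separated.

Here, every brain was acquired and decomposed at 30 µm. Each 90 µm value is merely the mean of 27 finished values, and averaging equal blocks preserves the mean over the same tissue. An ordinary regional comparison is therefore valid, and no new reconstruction is needed.

1. Define the same anatomical region of cortex in each brain, using whole 90 µm blocks. For the younger animals, expand each block of the mask into its 27 constituent voxels.
2. Exclude blocks containing vessels, bubbles or surface artifacts. Inspect both groups on the same grid so that exclusions are equally strict.
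3. Calculate mean PCS, mean |DCS| and mean net susceptibility within each mask.
4. Calculate each animal's diamagnetic fraction from those regional means as |DCS|/(|DCS|+PCS).
5. Check that PCS plus signed DCS approximates the echo-averaged susceptibility. Disagreement can reveal a processing error, although agreement does not prove that the split is correct.
6. Compare ages with the animal as the unit of analysis, for example by Welch's t test, and report each difference with its confidence interval.
7. State in the methods that acquisition and decomposition took place at 30 µm and that block averaging came afterward.

A difference found in this way can be reported as a difference in cortical susceptibility between the age groups. As always, neither component identifies a particular substance, so a claim about iron or amyloid should be supported by ferritin and amyloid staining.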